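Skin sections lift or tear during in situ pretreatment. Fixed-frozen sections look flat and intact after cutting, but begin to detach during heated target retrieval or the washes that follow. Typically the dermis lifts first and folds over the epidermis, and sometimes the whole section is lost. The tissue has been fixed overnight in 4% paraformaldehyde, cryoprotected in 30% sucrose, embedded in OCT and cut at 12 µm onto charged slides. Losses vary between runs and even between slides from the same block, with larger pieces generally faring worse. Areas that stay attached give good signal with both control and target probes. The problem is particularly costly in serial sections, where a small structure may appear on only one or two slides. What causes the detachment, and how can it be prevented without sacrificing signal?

The likeliest cause is weak initial adhesion. Fixed tissue grips charged glass poorly, and dermal collagen shrinks when heated, peeling the section away. Uneven drying and vigorous boiling would explain the variability.

Dry sections for an hour at room temperature, rinse off the OCT in PBS and bake at 60°C for 30 to 60 minutes. Post-fix in cold 4% paraformaldehyde for 15 minutes, dehydrate through 50%, 70% and two changes of 100% ethanol for five minutes each, and air-dry completely.

Limit retrieval to five minutes in a steamer or just below boiling, then wash by gentle dipping. If sections still lift, try 85 to 90°C, or omit retrieval and use protease alone, which often suffices for fixed-frozen tissue.

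Compare five minutes of retrieval, cooler retrieval and none on spare sections, with three slides each and positive and negative control probes. Keep the gentlest condition that preserves signal. Loss even without heat points to old slides or poor contact at pickup, so use fresh Superfrost Plus or switch to Plus Gold. Trimming fat and embedding smaller pieces also helps. If losses persist, HCR avoids heated retrieval altogether.

For serial sections, alternate between two sets of slides and keep one at −80°C, so a failed run is less likely to cost you the whole structure.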